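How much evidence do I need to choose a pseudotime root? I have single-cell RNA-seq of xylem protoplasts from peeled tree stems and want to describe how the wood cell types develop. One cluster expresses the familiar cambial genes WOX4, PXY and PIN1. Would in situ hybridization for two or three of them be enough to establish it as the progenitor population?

No. Ray parenchyma can express those genes and runs right through young xylem, so an endpoint could pass your test. Meanwhile, peeling discards most real initials.

First match clusters to whole transcriptomes of microdissected rays, vessels and fibers, requiring correlation and upregulated-gene overlap to agree. Choose roots from what remains.

Findings differ among groups, so check your own cluster. Lacking references, look for photosynthesis genes and staining that follows rays in tangential sections. If both appear, call it putative ray parenchyma, with development running toward it. If the evidence is unclear, omit arrows.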